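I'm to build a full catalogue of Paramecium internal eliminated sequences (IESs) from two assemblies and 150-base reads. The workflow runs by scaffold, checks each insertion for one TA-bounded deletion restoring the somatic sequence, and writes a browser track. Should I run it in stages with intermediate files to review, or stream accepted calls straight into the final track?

Streaming gives one rigid test the last word, and anything real outside its assumptions leaves no trace. Peptide searches suffer this way when they allow only two uncut sites: less completely digested fragments are never scored.

My test assumes one element per gap. Two IESs separated by very few retained bases align as one insertion and generally fail, so the track would look clean while missing both.

I'll run it in stages and keep the failures. Those, along with sites detected only by read-alignment ends, will be tested as tandem pairs with spacers down to one base. I'll require two TA-bounded parts of at least about 26 bp, exact restoration of the somatic sequence, and reads spanning the spacer and outer junctions before writing a pair to the final track.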